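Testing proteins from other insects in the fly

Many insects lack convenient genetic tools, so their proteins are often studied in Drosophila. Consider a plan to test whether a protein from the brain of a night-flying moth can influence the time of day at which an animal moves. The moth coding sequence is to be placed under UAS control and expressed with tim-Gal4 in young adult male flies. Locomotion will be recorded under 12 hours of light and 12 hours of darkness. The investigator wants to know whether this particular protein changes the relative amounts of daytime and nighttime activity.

Most investigators would begin by comparing the expressing flies with flies that carry just the driver or just the moth transgene, and would read a difference from both as evidence of function. That reading is unsafe. In young adult male Drosophila, tim-Gal4 expression of bacterial β-galactosidase or firefly luciferase also shifts the day/night balance, though neither protein has anything to do with the clock. Parental controls produce no driven protein and cannot distinguish this generic effect from a property of the moth protein.

The experiment should therefore include unrelated proteins from the beginning. Cross UAS-lacZ and UAS-luciferase to the same driver, and prepare a UAS-only group for each. Together with the original three groups, this gives seven genotypes. Match their genetic backgrounds where feasible and record them side by side.

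For each individual, obtain the mean activity in the 12-hour day, D, and in the 12-hour night, N, and calculate (D − N)/(D + N). The index runs from −1 for wholly nighttime activity to +1 for wholly daytime activity. Next, estimate the shift of each expressing genotype from its own parental controls. The decisive step is a direct comparison of the moth protein's shift with the shift for each reporter. Separate significance tests against the parents do not show whether these shifts differ.

Two tempting shortcuts fail. A larger sample measures the confounded difference more precisely without explaining it. A normal rhythm in constant darkness gives no assurance, because the reporters leave period and rhythm strength without detectable change.

Whether every protein causes the artifact is not established, but a moth protein cannot be presumed exempt. If its shift is similar to the reporters', the experiment does not support a specific function. Assign it a role in the timing of activity only when its effect is clearly different from theirs.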